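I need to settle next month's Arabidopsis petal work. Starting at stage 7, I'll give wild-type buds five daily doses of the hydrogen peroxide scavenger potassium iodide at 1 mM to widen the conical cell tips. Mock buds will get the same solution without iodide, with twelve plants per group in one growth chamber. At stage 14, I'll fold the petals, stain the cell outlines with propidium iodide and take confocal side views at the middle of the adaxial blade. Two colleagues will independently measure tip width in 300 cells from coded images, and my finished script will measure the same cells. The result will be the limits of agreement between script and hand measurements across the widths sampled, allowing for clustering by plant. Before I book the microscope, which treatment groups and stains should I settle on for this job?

My result is the difference between script and hand measurements of the same cells, so what I need from the plants is a useful spread of tip widths with clear outlines. Iodide is there to extend that spread toward blunt tips, where a script might place the edges differently from a person.

Will it really widen them? The buds might adjust their peroxide production over five days, or repeated iodide might stress them enough to limit cell expansion, and either could shrink the effect. That would matter if I were claiming that peroxide controls tip shape. Here, each cell is compared with itself, so a weak response would only narrow the range over which I can report agreement, and my claim is already limited to the widths sampled. A peroxide stain, a second scavenger or a rescue group would help explain why the tips changed, but none would enter my calculation.

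Image quality bears more directly on agreement. Iodide can quench fluorescence, but 1 mM is low for that, and the doses go onto developing buds well before staining, so I don't expect dimmer outlines in treated petals. An oblique view through a fold could distort a tip's apparent width, but the script and my colleagues will see the same distortion. It would affect accuracy against the true width, which I'm not claiming to establish.

The comparison itself is protected. Coded images keep treatment labels from influencing my colleagues, their independent readings show how much people disagree, and the script is finished, so I won't be tuning it on the test cells. Cells from one plant will resemble each other, but I have 24 plants and am allowing for clustering. Sharing one chamber doesn't bias a comparison made within each cell.

I'm unsure how much wider the treated tips will be, but confident that this design answers my question. I'll book the microscope for the mock and 1 mM potassium iodide groups, twelve plants each, with propidium iodide as the only stain.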